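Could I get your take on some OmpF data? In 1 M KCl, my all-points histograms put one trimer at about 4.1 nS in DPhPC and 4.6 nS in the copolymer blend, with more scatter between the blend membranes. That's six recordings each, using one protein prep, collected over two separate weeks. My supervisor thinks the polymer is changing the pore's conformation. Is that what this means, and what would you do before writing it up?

Not on this evidence. A 12% shift could be real, but my first suspect is leak. An all-points histogram peak includes current through the membrane and its seal, so a variable leak averaging 0.5 nS, only 50 pA at 100 mV, would explain both the higher value and the scatter.

You can test that with your existing traces. Subtract each membrane's baseline before insertion, or measure the insertion step. Better still, measure single monomer closures, which should be about 1.37 nS in DPhPC and 1.53 nS in the blend if the pore really conducts more. If the steps match, the difference lies outside the pore. If the blend's baselines are high and your polymer is PBD-PEO, check the aperture pretreatment for silicone oil, which can make these blends leak while DPhPC still seals. If it's there, repeat both on clean films with hexadecane as the only oil.

Next, plot the values by date, especially if each membrane type had its own week. Conductivity rises about 2% per degree, and evaporation concentrates the KCl. Use slope conductance across both polarities to remove electrode offsets.

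Before writing, I'd alternate the two membranes on the same days with one buffer, logging temperature and conductivity, and report the difference with a confidence interval, counting each membrane once. If it survives, compare selectivity, gating voltage and PEG partitioning. Changes there would strengthen your supervisor's case, although the surrounding membrane can alter ion access without reshaping the protein. Until then, I'd describe it as a difference in apparent conductance.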